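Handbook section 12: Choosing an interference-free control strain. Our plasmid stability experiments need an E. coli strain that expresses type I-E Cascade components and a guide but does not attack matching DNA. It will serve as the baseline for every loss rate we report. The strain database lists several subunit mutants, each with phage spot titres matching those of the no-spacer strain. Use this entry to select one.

1. Retest every candidate by plasmid transformation. Plaques can miss weak interference, presumably because repeated infections overwhelm it. A weakly active control would bias every loss rate.
2. Prepare empty vector, a protospacer-plus-PAM derivative and a matching seed-escape derivative, all compatible with resident plasmids. The escape version establishes specificity.
3. Induce candidates, parent and no-spacer cells before making them competent, so that complexes are waiting when DNA enters.
4. Electroporate about 10 ng of each plasmid and select for it. Use at least three independent batches to estimate scatter.
5. Calculate I = log10(empty/target colonies per microgram) within each batch to cancel competence differences. Subtract the no-spacer value to correct for DNA quality.
6. Confirm that the assay works: the parent should score near 2, and escape plasmid should transform like empty vector. Include a known weakened control, since evidence for the sensitivity advantage is limited.
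7. Reject candidates with any reproducible, target-specific reduction. Accept one whose confidence interval includes zero and excludes 0.5, a working margin of about threefold. Repeat ambiguous cases, because noise can conceal activity.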